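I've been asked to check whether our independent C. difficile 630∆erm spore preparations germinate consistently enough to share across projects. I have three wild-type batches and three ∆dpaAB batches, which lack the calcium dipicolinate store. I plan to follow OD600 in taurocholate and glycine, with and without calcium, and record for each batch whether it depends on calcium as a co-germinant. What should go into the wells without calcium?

Adding EGTA would make good batches look faulty. In this background, taurocholate and glycine germinate even store-free spores without added calcium, yet EGTA starts inhibiting at just 2–10 µM. Chelation disrupts every process that uses trace calcium, so it can't reveal a co-germinant requirement. I'll judge that question with ∆dpaAB, since wild-type spores release calcium to their neighbors. Separate wells will get an EGTA titration, then the lowest largely blocking dose with and without equimolar CaCl2, beside untreated and CaCl2-only wells. I'll compare batches in ordinary buffer, recorded as "no added calcium."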